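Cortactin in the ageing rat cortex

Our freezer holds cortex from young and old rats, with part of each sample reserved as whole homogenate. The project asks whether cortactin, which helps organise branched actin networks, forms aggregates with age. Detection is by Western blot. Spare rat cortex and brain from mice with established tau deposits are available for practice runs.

The usual assay measures the pellet left after NP-40, salt and 0.2% sarkosyl. Actin survives that treatment, so declining filament-bound cortactin could conceal rising aggregation.

1. Extract more thoroughly, at 0–4 °C in 50 mM HEPES, pH 7.5. Begin with two rounds of 0.5% Triton X-100 (20,000 × g, 20 minutes) to remove soluble protein.
2. Strip the pellet with two washes in 1.6 M sucrose with Triton, 16 hours in 1 M NaCl with DNase I, magnesium and calcium, a DNase-free wash, and two 0.5% sarkosyl washes. Collect at 130,000 × g for 45 minutes each time.
3. Before committing study samples, tune these washes on the practice tissues until actin is undetectable but aggregated tau survives. Tau recovery alone cannot show that functional cortactin has gone.
4. Dissolve the final pellets in 8 M urea with 1% SDS and compare ages, scoring faint bands blind to limit bias.
5. Run homogenates and mild pellets alongside. Masking is only a possibility for cortactin, and this comparison lets you check for it.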